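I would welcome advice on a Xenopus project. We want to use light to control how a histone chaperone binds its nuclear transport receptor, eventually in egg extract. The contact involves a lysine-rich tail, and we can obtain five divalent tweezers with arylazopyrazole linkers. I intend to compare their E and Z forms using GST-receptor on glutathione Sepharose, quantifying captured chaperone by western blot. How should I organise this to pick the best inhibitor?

Start with a labelled tail peptide and measure binding in solution by fluorescence anisotropy. Your blots could lead you to throw away a good inhibitor, because most compounds in this class cling to glutathione Sepharose and give unreadable pull-downs. The evidence concerns Importin α with Taspase 1, so check how your frog proteins behave.

Before believing any blot, mix chaperone and beads carrying no bait with either solvent or each tweezer at its working concentration. Wash them. If yellow remains or the tweezer changes how much chaperone stays behind, abandon that compound's pull-down. A clean control with no aggregation lets you keep it.

For the screen, make 50 nM Cy5-labelled tail peptide in PBS at 25 °C. Titrate receptor to a plateau to get the uninhibited KD, with solvent and free-dye controls alongside.

Next, give fresh peptide a fixed preincubation with 20 µM tweezer, illuminated at 520 nm for E or 365 nm for Z. Only then add receptor, because experience at the bench is that tweezers cannot break up a tight existing complex. Put matching peptide and tweezer concentrations in the receptor stock so neither is diluted. Collect total intensity as well, but do not mistake the tweezers' quenching for competition.

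Fit each curve to r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total receptor, and r0 and rmax are the anisotropies of free and fully bound peptide. Rank by apparent KD divided by uninhibited KD. An unfinished curve can be imprecise despite an excellent R², so examine plateaus and confidence intervals, and call unresolved candidates equal.

The tail may be easier to block than the intact chaperone and may miss isomer differences that need the whole protein. Activity in extract will also need its own test. Take the compound with the largest reproducible shift first, and confirm both isomers against full-length chaperone in a resin-free assay.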